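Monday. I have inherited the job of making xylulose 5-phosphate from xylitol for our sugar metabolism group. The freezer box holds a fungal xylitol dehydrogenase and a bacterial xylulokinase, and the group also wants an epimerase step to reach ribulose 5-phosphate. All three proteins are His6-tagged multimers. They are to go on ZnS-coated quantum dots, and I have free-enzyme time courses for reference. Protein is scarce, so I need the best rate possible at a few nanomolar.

Ordinarily I would make one enzyme cocktail and drop in the dots, but that is likely to waste flux. These proteins can bridge dots, and their tags grab fast and hold, so whichever arrive consecutively probably end up adjacent. Following the reaction sequence should beat a cocktail, while running it backward should be worst. The arrangement is only an inference and labs disagree about the gain, so I need my own comparison.

First I will measure kinetic constants on the dots, because attachment can change them, and simulate the cascade to pick ratios.

Tube A gets buffer and all the dots, followed by dehydrogenase, kinase and epimerase, with gentle mixing and a 10-minute wait after each. Tube B follows that sequence but gets a third of the dots ahead of each protein, with all additions 10 minutes apart. I expect B to do better, presumably because new surface captures more enzyme. Tube C is the cocktail with dots added last, and D has no dots.

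I will make triplicates at matching enzyme concentrations, give them one common final incubation, and start with xylitol, NAD+ and Mg-ATP. The shaker stays off to preserve any channeling, and I will sample early, when the advantage should be clearest. Then I will take the fastest recipe and vary the dots at constant enzyme, since larger clusters can yield considerably more.

To test for channeling, I will extrapolate the straight part of the product curve to the time axis. Without it, the lag should be τ = Σ Km,j/(Vj − v0), summed over the Michaelis constants and maximum rates of the kinase and epimerase. Both maxima must exceed the dehydrogenase rate, v0. I am looking for a shorter lag, resistance to a free xylulose-consuming enzyme, and slower turnover when individually loaded dots are pooled at the last moment.

The epimerase has little driving force. If its substrate stays far below Km, I will purify xylulose 5-phosphate and feed it concentrated to separate epimerase clusters.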